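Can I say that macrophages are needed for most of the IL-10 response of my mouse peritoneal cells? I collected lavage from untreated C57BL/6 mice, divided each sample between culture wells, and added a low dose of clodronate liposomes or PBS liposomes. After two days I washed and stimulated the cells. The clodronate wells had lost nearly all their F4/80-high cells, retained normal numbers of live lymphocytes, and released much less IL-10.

Yes, that is a reasonable reading for these cultures. Attribution becomes difficult when clodronate liposomes are injected into a living mouse, because even a small intraperitoneal dose drains into the circulation and kills Kupffer cells, and it appears to affect the omentum too. You added yours after collecting the cells, so no other organ could be exposed or contribute to the readout. Compare clodronate and control wells as pairs, with each donor mouse as one replicate, and report that the response largely depends on macrophages.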